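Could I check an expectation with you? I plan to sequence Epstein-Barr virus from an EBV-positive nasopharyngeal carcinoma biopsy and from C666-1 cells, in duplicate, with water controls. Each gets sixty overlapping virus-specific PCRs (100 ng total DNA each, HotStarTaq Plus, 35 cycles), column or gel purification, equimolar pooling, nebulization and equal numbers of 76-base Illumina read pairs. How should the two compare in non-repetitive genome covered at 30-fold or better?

Let's imagine that the water controls are blank and the duplicates agree, yet the biopsy covers far less of the genome. Working backwards, we would suspect the pool, because equimolar pooling counts DNA without asking whether it is viral, and water cannot reveal a problem that needs human template.

Could carried-over host DNA do it? We put in 100 ng per reaction, and a good PCR yields roughly a microgram, so even complete carry-over would contribute about a tenth of the mass, and gel purification removes most of that. C666-1 DNA is also overwhelmingly human. Losing a tenth of the reads hardly matters: a million pairs give about 150 million bases, or roughly 900-fold over 172 kb. We would need to lose well over 90% to approach 30-fold.

Could human products outcompete the viral ones? Our 100 ng represents about 15,000 cells. Even with only 10% tumour and ten episomes per tumour cell, we start with about 15,000 viral templates, which is ample for 35 hot-start cycles. Wrong products would usually show up as wrong-sized bands, and pooling evens out the remaining differences in yield.

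We might also lose an amplicon to a primer-site variant or fragmented DNA. With fresh or frozen tissue that should be occasional, and we would see the missing band before pooling.

So we should expect the two to be closely comparable, with nearly all the targeted non-repetitive genome, probably 95% or more, covered at 30-fold or better. Any difference should amount to an amplicon or two.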